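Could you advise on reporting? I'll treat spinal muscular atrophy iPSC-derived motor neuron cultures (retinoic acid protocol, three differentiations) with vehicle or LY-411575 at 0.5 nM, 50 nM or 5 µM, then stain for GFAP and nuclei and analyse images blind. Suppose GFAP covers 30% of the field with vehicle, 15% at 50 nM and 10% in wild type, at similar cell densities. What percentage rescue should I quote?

Let's follow a progenitor in this dish. LY-411575 inhibits γ-secretase, so the cell receives less Notch signal and becomes less likely to take an astrocyte fate. Less GFAP is what we would expect from that.

Could the cell instead become an astrocyte, then die and wash away before staining? To explain the result, we would need to lose about half the astrocytes. With GFAP covering 30% of the field, that should dent the nuclear count unless other cells replaced them or a few very large cells supplied the area. We have similar densities, and nonspecific toxicity is more plausible at 5 µM than at 50 nM. Killing is therefore an unlikely explanation, and we can check the existing images for condensed nuclei.

Now we set the scale. The disease excess is 30 minus 10, or 20 percentage points, and treatment removes 15 of them. We should quote 75% rescue of the excess GFAP-positive area at 50 nM, giving the three raw values and the uncertainty across differentiations. The 50% figure is the reduction relative to vehicle. We should keep the claim tied to GFAP area, since it doesn't measure motor neuron survival or function.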